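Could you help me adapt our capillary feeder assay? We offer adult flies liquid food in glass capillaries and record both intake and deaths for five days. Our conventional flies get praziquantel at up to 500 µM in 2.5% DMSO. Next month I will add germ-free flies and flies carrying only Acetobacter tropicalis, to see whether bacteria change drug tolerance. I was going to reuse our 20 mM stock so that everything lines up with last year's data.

Make a stronger stock first. Whether it arrives by capillary or in a vial, 2.5% DMSO may kill germ-free adults that would tolerate it with their normal microbes. You could mistake that for drug sensitivity, and neither intake readings nor a solvent-free group would repair the curve.

1. Aim for 0.25% DMSO. Your top stock becomes 500 µM divided by 0.0025, or 200 mM. Add 25 µL per 10 mL of food, and match the solvent at every dose.

2. Confirm that it dissolves before filtering and stays dissolved in the food. If it does not, lower the top dose.

3. Run vehicle and solvent-free capillaries for five days in all three conditions, scoring the sexes separately. This level is only a starting point, and Acetobacter does not guarantee protection. Reduce the DMSO everywhere if it costs survival anywhere.

4. Keep both controls in the main run, and collect new conventional data at the lower level.

5. Calculate drug effects against each condition's own vehicle, then compare those effects.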